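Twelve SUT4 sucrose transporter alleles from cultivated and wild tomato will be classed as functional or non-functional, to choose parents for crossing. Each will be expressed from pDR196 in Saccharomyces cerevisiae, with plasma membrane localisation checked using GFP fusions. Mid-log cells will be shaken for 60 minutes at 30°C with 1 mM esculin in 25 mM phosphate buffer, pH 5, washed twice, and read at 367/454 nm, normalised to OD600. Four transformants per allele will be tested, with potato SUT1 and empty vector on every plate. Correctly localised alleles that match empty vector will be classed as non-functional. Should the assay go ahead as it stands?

The classification depends on a working SUT4 giving more fluorescence than empty vector. One threat is targeting, since SUT4 proteins often reside in the vacuolar membrane, where they could not import substrate from the medium. The GFP check addresses this, because only correctly localised alleles can be called non-functional. The conditions also appear suitable. A pH of 5 supplies the proton gradient, an hour allows accumulation, and washing leaves dye to be read at intracellular pH. Four transformants with density normalisation should absorb ordinary variation in plasmid copy number.

The substrate is harder to justify. Esculin is a coumarin glucoside, and accepting it in place of sucrose is a property of particular transporters. Type I proteins such as potato SUT1 carry it well, whereas cereal type II proteins can transport sucrose efficiently while excluding esculin. SUT4 belongs to the separate type III clade, so its acceptance of esculin cannot be inferred from SUT1. Its generally low affinity for sucrose gives further reason to doubt that 1 mM of a surrogate would produce a useful signal, although results at this concentration differ between laboratories.

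Nothing on the plate would expose that failure. SUT1 would fluoresce strongly, empty vector would stay dark, and fully active, correctly localised SUT4 alleles could all be recorded as non-functional. Even a mixture of bright and dark alleles would be ambiguous, since a binding-pocket substitution might change esculin recognition while sparing sucrose transport. Useful parents could then be discarded on an apparently well-controlled result.

The assay should therefore not go ahead as the basis for classification. Failure of tomato SUT4 to carry esculin is a substantial risk rather than a certainty, but twelve alleles are few enough to test on the real substrate. They will be scored by short, linear uptake of radiolabelled sucrose in an invertase-deficient yeast strain, retaining the localisation check and existing controls. A SUT4 already known to transport sucrose will be included, and negative calls accepted only when it clearly exceeds empty vector.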